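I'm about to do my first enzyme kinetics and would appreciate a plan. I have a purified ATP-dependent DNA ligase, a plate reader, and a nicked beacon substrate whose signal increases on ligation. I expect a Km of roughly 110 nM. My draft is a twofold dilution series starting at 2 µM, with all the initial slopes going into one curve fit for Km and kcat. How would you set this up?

The biggest change is to lower your range. Too much beacon can delay the fluorescence rise, so your top wells could look inhibited and pull both constants down.

1. Spread eight triplicate concentrations between about 10 and 225 nM, with saturating ATP and around 1 nM ligase. Reaching only twice Km costs precision, but protects against that bias.
2. Scout 300, 600 and 1,200 nM separately, and stay safely below any trace that hesitates or slows. The often useful guide of 300 nM rests on limited evidence, so let your own traces decide.
3. If rates decline, assay end-labelled, quencher-free substrate across the range, stopping early for a urea gel. Believe in substrate inhibition only if fraction ligated times concentration declines there too. Keep high wells that lack a lag and agree with the gel.
4. Convert trustworthy slopes using the sealed standard's calibration slope minus the nicked standard's. Fit v = Vmax[S]/(Km + [S]) and calculate kcat = Vmax/[E].
5. Refit without the highest accepted concentration to test stability, and report your exclusions. If Km lands near or beyond the beacon's limit, measure time courses by gel.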